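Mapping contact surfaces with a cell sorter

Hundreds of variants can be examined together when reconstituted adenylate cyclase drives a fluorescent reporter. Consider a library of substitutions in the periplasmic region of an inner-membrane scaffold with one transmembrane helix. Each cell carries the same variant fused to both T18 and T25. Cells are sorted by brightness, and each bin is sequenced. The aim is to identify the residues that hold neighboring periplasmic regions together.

Construct this library without the membrane anchor. Place each tag before the complete periplasmic region, omitting the tail, transmembrane helix and any export signal, so that pairing occurs in the cytoplasm. Anchored variants preserve topology but may all saturate the reporter, leaving the sorter nothing to separate. Establish that wild type is much brighter than empty-vector cells, then collect dim variants and exclude degradation by immunoblotting. Support comes only from limited plate assays, so verify selected hits by full-length crosslinking. Domains needing periplasmic disulfides or cofactors are unsuitable, as are helix-driven interactions.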